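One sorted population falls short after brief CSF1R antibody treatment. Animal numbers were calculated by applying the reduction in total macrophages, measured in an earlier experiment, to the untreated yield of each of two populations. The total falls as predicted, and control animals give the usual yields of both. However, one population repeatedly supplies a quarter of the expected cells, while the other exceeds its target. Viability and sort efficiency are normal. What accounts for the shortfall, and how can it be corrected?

Most likely the two populations differ in their sensitivity to CSF1R blockade, and the calculation wrongly assumed that they fall equally. The total is a weighted average, so it can behave as predicted while concealing severe loss of one subset. For example, if two equally abundant populations retain 10% and 70% of their cells, the total retains 40%, and the first supplies a quarter of its predicted yield.

There are two explanations worth separating.

1. Selective depletion is the likelier one. Even subsets that all need CSF1R to develop can differ in their immediate dependence on it, exposure to antibody and replacement by monocytes. The correction is to calculate animal numbers from each population's own yield after treatment. Sparing is not consistent between labs, so count both in a few treated and isotype mice whenever the regimen, tissue or age changes.

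2. Treatment may have changed a sorting marker, moving surviving cells into the other gate. This would also preserve the total while making one population short and the other abundant. The correction is to gate with more stable markers, avoiding CD115, which the treatment antibody can mask or downregulate.

Start by overlaying treated and control plots from the existing files. Loss of a distinct cluster favours depletion, whereas a population sliding across the boundary favours altered expression. If the second population exceeds its untreated absolute count, suspect conversion or recruitment. An independent subset marker or staining of tissue sections can help resolve an ambiguous result.

For the next sort, divide the required cell number by the observed sorted yield per treated mouse for the scarce population, then add 20 to 30%. On your figures, that means about four times as many treated animals per pool, or five with the margin. Control numbers can stay as they are.

If that is impractical, use a lower input assay with matched cell numbers across groups. A lower dose or earlier harvest could also preserve more cells, but changes the biological question. Check purity after sorting, because contaminants matter more as a population shrinks, and remember that the survivors may not represent the original subset.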